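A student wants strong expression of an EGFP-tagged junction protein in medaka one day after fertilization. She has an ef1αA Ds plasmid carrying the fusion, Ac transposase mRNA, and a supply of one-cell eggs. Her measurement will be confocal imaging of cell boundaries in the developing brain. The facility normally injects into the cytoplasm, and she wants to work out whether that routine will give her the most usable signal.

Start from where the signal originates. Let E be the protein made in the embryo and Y the protein made outside it. A measurement collects

S = E + fY,

where f is the fraction of the outside protein that contributes to the readout.

For a whole-egg lysate, f = 1, and the aim is to maximize E + Y. That is when the cytoplasmic routine wastes yield. An ef1αA Ds plasmid injected with Ac mRNA into the yolk gives about 3.5 times as much activity at one day, with somewhat more deaths. The benefit depends on the construct, since β-actin plasmid and capped mRNA roughly equal ef1αA in cytoplasm but gain little or nothing in yolk.

Here, the student images brain cells. Protein outside the embryo labels none of their junctions, so f = 0 and S = E. Because material moves poorly from medaka yolk into the embryo, maximizing E means delivering it directly to the cell.

She should therefore follow the facility's routine. She orients each egg, injects the plasmid and Ac mRNA into the cytoplasm, and selects normally developing embryos with fluorescent brain cells for imaging.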